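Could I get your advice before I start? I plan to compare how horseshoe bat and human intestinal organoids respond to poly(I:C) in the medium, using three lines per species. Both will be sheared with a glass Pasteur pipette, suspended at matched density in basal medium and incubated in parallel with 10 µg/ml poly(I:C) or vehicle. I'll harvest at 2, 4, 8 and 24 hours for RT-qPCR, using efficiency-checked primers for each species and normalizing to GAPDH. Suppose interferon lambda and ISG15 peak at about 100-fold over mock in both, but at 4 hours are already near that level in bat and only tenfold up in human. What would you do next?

My first thought is whether the two species actually receive the same dose. Naked poly(I:C) has to reach endosomal TLR3 or cytosolic sensors, so faster uptake could give the bat cells a head start. Similar peaks argue against human cells being largely inaccessible, although a saturating response could hide a moderate difference. With the same concentration bathing opened fragments, I see no particular reason to expect a large delivery artefact. Any remaining difference in endocytosis would be part of how these epithelia respond, and would affect my explanation of the result more than its validity.

I also wonder what the handling does by itself. Shearing wounds cells and exposes apical surfaces, glass retains some fragments, and basal medium withdraws growth factors. However, density is matched, time-matched mocks share those stresses, and the key difference appears at 4 hours, before prolonged deprivation should matter much. Poly(I:C) is only added to a suspension, with no intact matrix dome to cross.

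Then there is GAPDH, which could fall as stimulated cells degrade RNA. To create a tenfold gap, it would need to shift by about 3.3 cycles in just one species within 4 hours. That is unlikely and would be obvious in the raw Ct values. Stable species differences in GAPDH cancel in each fold change.

So, provided the lines agree, I would read this as an earlier response in bat organoids with a similar peak fold induction, and go after the mechanism. I would first compare unstimulated TLR3, MDA5, RIG-I, IRF3 and IRF7 expression using standard curves, to ask whether bat cells start out primed. Next I would run a poly(I:C) dose series at 1, 2, 3, 4 and 6 hours, with labelled poly(I:C) to relate response to uptake. A bat lead that persists at matched uptake would point to sensing or signalling. Finally, I would add a JAK inhibitor to separate direct ISG15 induction from interferon feedback.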